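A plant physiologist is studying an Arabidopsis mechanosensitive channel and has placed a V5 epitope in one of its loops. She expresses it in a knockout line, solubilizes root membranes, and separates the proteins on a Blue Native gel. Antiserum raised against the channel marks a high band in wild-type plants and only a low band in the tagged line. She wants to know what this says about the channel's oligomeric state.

A native immunoblot band depends on both the amount of protein and its ability to bind antibody in that particular state. Below saturation, we can write roughly:

signal = amount × recovery × binding.

Recovery covers extraction, survival in detergent and transfer. Binding differs for each combination of antibody, variant and assembly state, because insertions alter epitopes and adjacent subunits cover them. The procedure follows from this.

1. A bright low band says nothing about binding to the oligomer, even with polyclonal serum. She should therefore probe duplicate blots of one extract with antiserum and anti-V5, titrating each and including knockout, untagged and functional tagged controls.
2. A specific high band with either probe means the amount exceeds zero. Unknown binding prevents calculating the assembled fraction.
3. Both binding terms can be near zero, so she needs evidence without antibodies, such as patch clamp recordings and complementation.
4. Recovery can also be poor, so she should verify membrane delivery and solubility.

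Impaired assembly or stability is justified when both probes find only small forms and function changes accordingly.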